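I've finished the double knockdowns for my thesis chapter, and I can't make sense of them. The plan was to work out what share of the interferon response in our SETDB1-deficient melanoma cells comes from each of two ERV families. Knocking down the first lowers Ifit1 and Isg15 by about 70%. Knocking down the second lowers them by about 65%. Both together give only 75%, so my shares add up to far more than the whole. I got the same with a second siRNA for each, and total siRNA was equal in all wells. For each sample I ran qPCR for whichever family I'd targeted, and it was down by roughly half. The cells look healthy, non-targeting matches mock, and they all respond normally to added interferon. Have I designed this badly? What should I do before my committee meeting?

Your design is sound, but it's missing one measurement: what each knockdown does to the other family. The shares also needn't sum to 100%, because that assumes two independent inputs and a linear response. I'd consider three explanations, in this order.

1. Each knockdown may lower both families. They could share sequence or sit within the same transcripts. Even unrelated families may fall together, possibly because ERV RNA drives interferon and NF-κB signalling, which can in turn drive ERV promoters. Run both family qPCRs on all your existing cDNA, with no-RT controls, and add a few other expressed families with no match to your siRNAs. If both fall after a single knockdown, check the siRNAs and primers against both families. Then repeat with about 1 micromolar ruxolitinib. If it lowers the families in control cells and the cross-suppression disappears, that points to interferon feedback, while persistence suggests shared transcripts, cross-targeting or feedback through NF-κB.
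2. Both may feed a nonlinear response. Cooperative RNA sensing and interferon feedback can make a modest loss of ligand remove most of the signal, which fits a 50% knockdown giving a 70% drop. This becomes the favourite if the untargeted families are unchanged. Titrate each siRNA, keeping the total constant, and plot ISG expression against remaining ERV RNA.
3. You may be near the floor. The last 25% could reflect basal expression, surviving ERV RNA or other ligands. Compare it with SETDB1-proficient cells and, if possible, a Mavs knockdown. If those sit at the same level, the double had little left to remove. Even independent proportional effects would predict only about 90% suppression.

Before the meeting, prioritise the cross-family qPCR, which should take a day, and replot your data with the SETDB1-proficient baseline if you have it. Your second siRNAs and other controls already argue well against toxicity, ordinary off-target effects and impaired interferon signalling, so the remaining experiments can be proposals. Feedback stays open, since any effective siRNA would trigger it.

Tell the committee that targeting either family removes most of the response and that the effects are non-additive. If untargeted families fall too, attribute the effect to reduced expression of several families after targeting one. That's a useful thesis result, even though it can't be divided into percentage shares.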